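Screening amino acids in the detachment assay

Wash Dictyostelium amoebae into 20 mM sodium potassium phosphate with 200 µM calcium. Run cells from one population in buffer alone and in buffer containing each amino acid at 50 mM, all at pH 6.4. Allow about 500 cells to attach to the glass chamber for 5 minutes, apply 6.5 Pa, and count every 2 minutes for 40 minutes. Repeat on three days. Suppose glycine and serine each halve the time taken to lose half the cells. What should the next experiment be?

Picture the simplest object for a shear assay, a passive particle whose shape stays fixed while we change the liquid. Our amoebae adjust their volume and contacts, so faster loss could reflect either weaker attraction or a cellular response.

Osmotic stress is the first candidate, since 50 mM solute roughly doubles this buffer's osmolarity. However, the total is only around 100 mOsm, below ordinary growth medium and well below the several hundred used for osmotic shock. Our screen also supplies a comparison, because every neutral amino acid adds about the same osmotic load. If osmolarity halved detachment time, they should all do so. Provided glycine and serine stand out from the others, that explanation fails.

The cells might also sense or metabolize these two. That would leave the effect real but change its mechanism, and stereochemistry gives us a handle on it.

We should next run a dose series, roughly 1 to 50 mM, of glycine, L-serine and D-serine in the same paired assay, carrying along an inactive neutral amino acid at matching concentrations. Similar curves for both serines, requiring tens of millimolar, would favour nonspecific interference at the cell–glass contact. A strong preference for L-serine, especially at low doses, would point to recognition or metabolism.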